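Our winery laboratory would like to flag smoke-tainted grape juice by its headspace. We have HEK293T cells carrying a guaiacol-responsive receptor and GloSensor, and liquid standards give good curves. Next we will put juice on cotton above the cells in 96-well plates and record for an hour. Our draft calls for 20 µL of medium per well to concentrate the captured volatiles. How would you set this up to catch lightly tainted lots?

Cells under a shallow film give weaker luminescent responses to vapor, despite what dilution and diffusion calculations suggest. Your draft could sacrifice around two thirds of the signal available at 50 µL, making mild taint easier to miss. Fill sample, standard and blank wells to 50 µL, and keep that amount fixed between batches. This advice rests on few receptors, so confirm it with guaiacol vapor at volumes 10 µL apart, going higher if the cotton clears the medium. Choose the largest peak after subtracting each volume's own blank.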